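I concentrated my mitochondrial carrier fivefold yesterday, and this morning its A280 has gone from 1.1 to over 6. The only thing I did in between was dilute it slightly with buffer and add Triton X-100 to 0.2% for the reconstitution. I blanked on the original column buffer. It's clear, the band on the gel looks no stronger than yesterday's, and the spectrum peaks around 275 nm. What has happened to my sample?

Almost certainly you're seeing the Triton X-100, and the extra absorbance has nothing to do with your protein. Triton has an aromatic ring that absorbs strongly, peaking near 275 nm, and your blank didn't contain any. At 0.2% it contributes roughly 4 to 5 absorbance units for a 1 cm path, which accounts for about all of the jump. The unchanged band agrees, and a clear sample with a distinct peak argues against scattering from aggregates.

To confirm it, add 0.2% Triton to your column buffer and read that against plain buffer. You should see the same peak and most of the same absorbance. Dilute it tenfold if you're using a cuvette, since 6 is far outside the reliable range. If it falls well short, check the Triton stock and your dilution, as the neat detergent is viscous and easy to mispipette.

For the reconstitution, use yesterday's concentration corrected for the volume you added, provided the 1.1 was measured after concentrating. For example, taking 500 µL to 550 µL leaves a protein A280 of 1.0. I wouldn't rely on reblanking with Triton buffer, because a 10% mismatch in detergent would shift your answer by nearly half. If you need a fresh measurement, use BCA with 0.2% Triton in the standards, as long as there's no reducing agent present. Otherwise, compare the band with a known amount of yesterday's sample or a BSA series. Ordinary Bradford is unreliable at this detergent level.

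Nothing here suggests damage, so go ahead, preferably today, since mitochondrial carriers tend to lose activity in detergent. The gel won't tell you whether it's still folded, but your transport assay will. Next time, take the A280 just before adding Triton, or use reduced Triton X-100, which absorbs very little there. If you're removing the detergent with Bio-Beads, you can also follow the loss of the 275 nm peak in a protein-free control to check how long removal takes.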